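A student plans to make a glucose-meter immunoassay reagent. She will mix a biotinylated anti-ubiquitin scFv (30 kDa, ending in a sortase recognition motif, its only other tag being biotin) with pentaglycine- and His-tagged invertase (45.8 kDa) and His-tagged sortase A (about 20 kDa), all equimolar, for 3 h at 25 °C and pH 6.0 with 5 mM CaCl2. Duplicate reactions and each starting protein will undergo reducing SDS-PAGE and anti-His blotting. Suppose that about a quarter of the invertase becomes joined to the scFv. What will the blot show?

The reaction lanes should show a new conjugate band near 76 kDa, with unreacted invertase at 46 kDa and sortase near 20 kDa. Free scFv has no His tag and will be invisible.

Could the new band contain sortase instead? Sortase does form a covalent intermediate with the scFv, but that would run near 50 kDa. Invertase lacks the recognition motif, so it should not form a comparable sortase adduct. Any surviving intermediate would therefore appear just above free invertase, well below the product.

The straightforward assignment holds. Both reactions will show scFv-invertase at about 76 kDa, roughly a third as intense as the remaining invertase and absent from the starting-protein lanes.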